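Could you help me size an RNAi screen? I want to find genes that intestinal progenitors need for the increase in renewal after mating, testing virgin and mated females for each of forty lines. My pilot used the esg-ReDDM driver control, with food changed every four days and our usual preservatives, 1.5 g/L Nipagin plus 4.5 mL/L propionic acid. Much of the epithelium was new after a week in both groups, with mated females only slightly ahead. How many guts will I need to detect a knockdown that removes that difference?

Hold off on using that pilot for a power calculation, because its virgin baseline looks too high. A resting midgut needs around four weeks to replace itself. Extensive renewal in one week suggests stress, and a likely source is microbial slime, which can coat virgins' food despite standard preservatives. It can push their renewal close to mated levels. Your screen would then chase an artificially small difference, and any line with especially slimy virgin vials could look like a hit.

First, recreate the pilot's virgin vials at the same density, tracing temperature and changing schedule. Examine them every day for a wet-looking, mucous coating.

Second, if it develops, prepare food with about 3 g/L Nipagin for virgins and mated females alike, keeping solvent equal. This is a starting point drawn from laboratory practice, and it may shift the microbiota. Verify clean surfaces, normal survival and normal laying yourself. Change everyone's food every day or two, tightening the schedule if the coating persists.

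Third, adopt a rule now that slimy vials are excluded. Note their condition at each change, and report losses by genotype and mating status.

Fourth, rerun the driver control, virgin and mated, under both regimes. Measure tracing at a week and phospho-histone H3 at a set time after mating. Lower virgin values and a wider gap would implicate the old husbandry. If both groups are quiet on clean food, check insemination, timing and a known responsive strain before screening.

Finally, size the screen from the clean data, counting vials. Let d be the log mated/virgin ratio and s the within-group standard deviation of log vial means. Detecting complete loss of the response, at 80% power and a two-sided 5% threshold, takes roughly 32 × s²/d² vials in each of the four genotype and mating combinations. Allow more for multiple testing. Call a line unresponsive only if its baseline is clean and its confidence interval excludes a meaningful response.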